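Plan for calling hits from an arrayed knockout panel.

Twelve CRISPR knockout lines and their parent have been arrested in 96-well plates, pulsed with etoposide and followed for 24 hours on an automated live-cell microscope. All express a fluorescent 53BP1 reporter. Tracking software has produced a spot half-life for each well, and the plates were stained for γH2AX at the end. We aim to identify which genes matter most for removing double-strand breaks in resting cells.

Spot half-life will be reported as foci clearance and will not be used to exclude any line. A knockout may stop marking breaks that it has not joined, which the software would score as fast repair. The γH2AX endpoint belongs to the same pathway and can fail with it. Retesting only the slow lines would miss exactly these genes.

All thirteen lines will therefore undergo neutral comet analysis. Using a dose piloted for clear, unsaturated tails, we will collect untreated, washout and 24-hour samples with vehicle controls, and image sister wells at that dose. Apoptotic-looking comets will be counted apart.

For each of three or more independent runs, excess tail moment will be the treated mean minus the vehicle mean. Genes will be ranked by the 24-hour excess, with its ratio to the washout excess alongside and unresolved differences left tied. Lines with tails but no spots will be checked by premature chromosome condensation.

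How often imaging misranks lines is unknown. Absent tails will mean only that any remaining damage is below detection.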